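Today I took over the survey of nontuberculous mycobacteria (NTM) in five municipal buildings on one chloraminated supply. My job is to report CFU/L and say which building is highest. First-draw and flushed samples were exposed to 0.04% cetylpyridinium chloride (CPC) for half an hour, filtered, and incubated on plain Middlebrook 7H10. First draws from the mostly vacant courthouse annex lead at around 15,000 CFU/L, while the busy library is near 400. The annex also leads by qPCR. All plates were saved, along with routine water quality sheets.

The annex looks like an easy winner, but so far I have only counted things that survive CPC. Water standing in a vacant building can carry enough other bacteria for their survivors to take over antibiotic-free agar. Such plates can be less than a tenth NTM, whereas clean taps often give three-quarters or more. If the annex share were 2%, its count would become 300 CFU/L, and the library could match it. So the ranking rests on what these colonies are.

Does qPCR rescue it? No, because standing water can favor mycobacteria and their competitors together, and DNA in the bottle does not name a colony. A better warning would be the heterotrophic plate counts, which I will look for on the sheets along with disinfectant residuals. Several thousand CFU/mL would worry me, and below about 200 would not. Those figures are not validated limits, so I need my own fractions.

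First, I will number the colonies and draw at least 10% at random from every sample. I will draw extra where NTM are rare, because by the 3/n rule, thirty negative picks still allow about 10%.

Next comes MALDI-TOF, with bead beating, a mycobacterial library and a known mycobacterium as the control. I will keep four tallies: NTM, other organisms, no identification and no regrowth. Unidentified isolates need an acid-fast stain or sequencing before I interpret them.

Then I will multiply each presumptive count by NTM isolates over isolates analyzed for that very sample, borrowing nothing between buildings or flush stages. Only then will I rank, showing both counts and the number analyzed.

For high-background taps, I will collect fresh pairs, filter several volumes and add an antibiotic-containing medium whose recovery I have checked.

Should the annex fall while its qPCR stays high, I will report both and call its culture compromised. Masking and CPC losses lower culture counts, and dead cells raise qPCR. Meanwhile, anyone asking will hear that the annex colonies may be mostly other organisms.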